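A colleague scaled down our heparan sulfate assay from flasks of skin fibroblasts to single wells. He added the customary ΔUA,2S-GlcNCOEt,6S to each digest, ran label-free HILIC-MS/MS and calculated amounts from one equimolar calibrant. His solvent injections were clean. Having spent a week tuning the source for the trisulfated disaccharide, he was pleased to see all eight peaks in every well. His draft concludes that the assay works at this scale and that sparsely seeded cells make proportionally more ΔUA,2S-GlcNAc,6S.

Neither conclusion is secure yet. The apparently enriched disaccharide is the one most like the internal standard, which can contribute signal to its channel. A fixed contribution takes a larger share as cell material falls. Solvent injections contain no spike and cannot exclude this, and a good trisulfated peak does not show that the other seven are measurable.

He should inject the internal standard alone, in replicate and at several concentrations, before any strong calibrant. A ΔUA,2S-GlcNAc,6S signal that grows with concentration implicates the spike. If retention and fragment ratios match the authentic compound, an impurity is plausible, and he should use less spike or try a different lot. If it tracks the standard's retention, he should revisit isolation, fragments or gradient.

With the spike matched throughout, he should recalculate amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank), where R is the analyte-to-standard area ratio and the blank is spiked. These values remain semi-quantitative. Wells indistinguishable from that blank should read "not detected". If simply diluting a flask digest at constant spike reproduces the enrichment, the seeding claim should go.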